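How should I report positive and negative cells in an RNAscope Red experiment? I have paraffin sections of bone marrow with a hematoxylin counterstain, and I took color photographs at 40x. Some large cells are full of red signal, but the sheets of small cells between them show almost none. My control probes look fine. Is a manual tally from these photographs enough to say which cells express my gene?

Those sheets of small cells are what catches my eye. They have barely any cytoplasm, so their dots lie against closely spaced, hematoxylin-dark nuclei and are easily lost. Your tally would probably make expression look too restricted.

Fortunately, the red chromogen also fluoresces. Put the same slides on an ordinary widefield fluorescence microscope before calling anything negative.

1. Capture matching brightfield and TRITC/Cy3 images, exposing long enough for weak dots.
2. Photograph your negative control with those settings, and choose dot size, intensity and number cutoffs that exclude over 99% of its cells.
3. Overlay each pair, drawing cells from the color image and counting dots from the fluorescent one. Skip dots on shared boundaries, haze and anything also visible in green.
4. Report subthreshold cells as "not detected", provided your positive control shows intact RNA.

The evidence for this effect is limited and qualitative, so check what share of your fluorescence-positive cells you had missed in each class. Publish both views side by side, with controls.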